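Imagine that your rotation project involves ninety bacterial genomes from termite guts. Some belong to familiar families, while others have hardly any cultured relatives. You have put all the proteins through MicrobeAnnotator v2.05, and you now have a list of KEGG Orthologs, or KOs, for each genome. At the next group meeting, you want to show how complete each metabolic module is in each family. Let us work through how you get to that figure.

You will be tempted to plot those lists straight away. But ask what a protein had to do to get on them. Usually, it had to reach a KOfam profile's bit score threshold. Some profiles, though, come from so few sequences that no threshold exists, and for those, this program takes any match at all. An e-value above one will do! If a module needs just that KO, noise gives you one hundred percent completeness.

So your first two steps are the ones to remember above all. Go to the metadata for the exact KOfam release you searched, and write down every KO lacking a numeric threshold. Then remove them from all ninety lists, even where the source column says KOfam.

What if you care about one? That is step three. Score the profile's own training sequences, find the lowest score, and bring back only hits that reach it. The stray-KO option in anvi'o provides this. If you cannot rescore, label the affected modules unassessed.

Step four is easy. For all remaining profiles, retain the hits that meet the threshold.

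Step five helps your unfamiliar families, whose real enzymes often score too low. Get the unfiltered search output, searching again if you must. For each unannotated protein, consider all hits with at least half the threshold score and an e-value of at most 1e-5. Assign a KO only when there is no disagreement among them. If you use anvi'o, specify the half yourself. Expect roughly a tenth more annotated genes.

In step six, choose each protein's accepted hit with the lowest e-value and recalculate completeness.

Now look at what removal and rescue each changed, and investigate short modules that turn up unexpectedly across unrelated families. These cutoffs are working choices without biochemical validation, and a rescued enzyme might use a related substrate. Before resting a claim on one, inspect its alignment, its domains, and the genes beside it.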